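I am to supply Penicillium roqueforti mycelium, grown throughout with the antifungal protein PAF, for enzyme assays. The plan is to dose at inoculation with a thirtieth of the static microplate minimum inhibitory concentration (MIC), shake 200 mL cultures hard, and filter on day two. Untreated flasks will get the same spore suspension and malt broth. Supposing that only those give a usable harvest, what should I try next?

Dead spores would be most people's first thought, but healthy controls from the same suspension would rule them out. I am less sure of calling this dose low, when it is low only by the standard of a different assay. A threshold measured under one set of conditions need not survive a simultaneous change in mixing, scale and duration.

My standard comes from motionless wells, while my harvest comes from shaken flasks. If the fungus is more sensitive there, MIC/30 could be fully inhibitory, and the obvious rescue of pooling more flasks would just waste protein. There is reason to suspect this. AfpB, given at inoculation to strongly shaken Penicillium digitatum, can abolish growth at about MIC/60 and remove roughly 95% of it at MIC/130. That happens despite richer medium and a larger inoculum, so I won't rely on either as a fix. As the cause is unknown, I can't assume those ratios for PAF.

My next move would be to lower the dose, and a long way. I'll keep the vessel, volume, broth, inoculum, shaking and harvest day fixed, and run twofold steps from MIC/16 to about MIC/1,000 beside an untreated control. If all the treated flasks are still empty, I'll go lower. Weighing should reveal a range of partial growth, and I'll repeat a dose within it, since one doubling might erase a small harvest. Only then will I divide the mass needed by the yield per flask and round up.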